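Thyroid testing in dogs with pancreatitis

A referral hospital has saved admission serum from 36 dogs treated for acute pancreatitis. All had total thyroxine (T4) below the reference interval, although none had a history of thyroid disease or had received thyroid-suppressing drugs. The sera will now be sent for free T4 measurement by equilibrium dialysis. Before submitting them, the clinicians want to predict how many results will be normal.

Predict a range, from about two-fifths of these dogs to nearly all. The evidence is limited and inconsistent for reasons still unknown, and the proportion can shift greatly with measurement conditions. The familiar figure of over 80% describes all sick dogs together. It is raised by those with normal total T4, whose free T4 is almost always normal too. To narrow the prediction, ask your laboratory for its results in sick euthyroid dogs with low total T4. Low free T4 during illness does not establish hypothyroidism, so retest after recovery, two to four weeks after discharge.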